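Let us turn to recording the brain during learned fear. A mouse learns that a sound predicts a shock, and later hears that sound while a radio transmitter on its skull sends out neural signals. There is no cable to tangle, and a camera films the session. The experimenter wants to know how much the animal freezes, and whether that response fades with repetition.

Remember that its neck carries the battery. Even adult males may settle with the device against the floor or wall, and then neither you nor a motion detector can tell fear from rest. Evidence is sparse, and no safe weight is established, so pilot first. Film habituated, unconditioned mice from the side for entire sessions, with and without the transmitter. If it produces propping or unusual stillness, reduce or support the weight and try again. If ambiguity persists, measure freezing in other mice that follow the same protocol without the device.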